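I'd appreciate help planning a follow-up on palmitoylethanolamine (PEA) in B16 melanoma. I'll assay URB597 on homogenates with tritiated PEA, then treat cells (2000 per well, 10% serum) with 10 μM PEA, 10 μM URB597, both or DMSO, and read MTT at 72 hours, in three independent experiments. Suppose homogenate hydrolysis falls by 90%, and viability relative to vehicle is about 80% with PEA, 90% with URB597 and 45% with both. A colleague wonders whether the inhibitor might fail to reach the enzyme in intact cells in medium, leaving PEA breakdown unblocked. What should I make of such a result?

Failure of URB597 to reach fatty acid amide hydrolase (FAAH) would require the free concentration to fall enormously. The compound is small, membrane-permeant and inactivates the enzyme covalently at nanomolar concentrations. Even if serum binding and plastic removed 99% of it, about 100 nM would remain. It may decay over 72 hours, but substantial inhibition is very likely, and an excluded inhibitor would not readily explain the enhanced response to PEA.

The generous dose raises the opposite possibility, since 10 μM URB597 can inhibit other serine hydrolases. Its small effect alone argues against gross toxicity, although FAAH need not be its only relevant target. MTT also reports reducing activity, so the decrease could reflect fewer cells or lower metabolism per cell. With matched DMSO, neither the solvent nor these compounds should appreciably disturb the dye chemistry.

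Independent effects would leave 0.80 × 0.90, or 72%, of the vehicle signal, so 45% indicates a greater than expected combined effect. The reasonable reading is that URB597 potentiates PEA's reduction of MTT-measured viability, probably by slowing its breakdown. The colleague's concern does not undermine that. Cellular PEA measurements would strengthen the mechanism, and a death assay would distinguish killing from slowed growth.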